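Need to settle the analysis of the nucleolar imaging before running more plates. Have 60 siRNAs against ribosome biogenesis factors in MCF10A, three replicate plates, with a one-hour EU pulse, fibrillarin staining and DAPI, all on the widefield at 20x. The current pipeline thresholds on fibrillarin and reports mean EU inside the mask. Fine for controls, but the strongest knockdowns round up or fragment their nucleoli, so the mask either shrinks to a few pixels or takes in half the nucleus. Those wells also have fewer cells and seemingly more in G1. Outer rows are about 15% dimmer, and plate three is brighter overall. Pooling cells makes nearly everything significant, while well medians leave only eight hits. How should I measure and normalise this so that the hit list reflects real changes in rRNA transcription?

Measure integrated EU within the DAPI nucleus, because your fibrillarin mask changes with the phenotype.

1. Apply flat-field correction, subtract background, and exclude mitotic and dying cells.
2. Estimate nucleolar EU by subtracting the nucleoplasmic level (a low percentile of nuclear pixels) times nuclear area. Report the uncorrected total too, since dispersed nucleoli can cause oversubtraction. Keep fibrillarin as a separate morphology readout.
3. Gate on integrated DAPI and compare within cell-cycle groups, as G1 cells normally make less rRNA. Plot EU against cell count to check for density effects.
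4. Take log2 well medians and subtract each plate's non-targeting control value. Estimate the edge effect from controls if their positions allow. Avoid B-scores, which assume most siRNAs do nothing.
5. Fit siRNA, plate and edge effects with wells as replicates, using limma to stabilise the variances. Call hits at 5% FDR and a preset change, say 25%. Pooling cells is pseudoreplication, so eight hits may be nearer the truth.

On future plates, randomise positions, scatter controls and fill the outer wells with medium, since a fixed layout confounds siRNA with position. Include 1 µM BMH-21 or low-dose actinomycin D to define the signal without Pol I. Confirm hits with independent siRNAs and 47S pre-rRNA qPCR, plus a 15-minute pulse, because an hour also reflects processing and decay.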